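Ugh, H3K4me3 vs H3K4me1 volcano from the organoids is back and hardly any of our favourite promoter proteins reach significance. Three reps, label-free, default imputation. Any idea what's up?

My best bet is the imputation. Promoter proteins are often present in all three H3K4me3 samples and missing from H3K4me1. Perseus-style defaults fill those gaps with random low values, which can shrink the difference and inflate the variance enough to sink a triplicate test.

Look at unimputed intensities for TAF1, TAF3 and PHF8. If they show that pattern, filter for three valid values in at least one group, report the on/off proteins separately, and test those measured on both sides with limma, which copes better with small numbers.

If values are present and point the right way but scatter, suspect a weak replicate or organoid batch effect. Check PCA and identification counts, and include batch in the model if the IPs were paired. If the whole cloud is shifted, try normalising to core histones, since H3K4me1 usually brings down more chromatin.

If your favourites are scarce or flat everywhere, the IP is the likelier problem. Run ChIP-qPCR at a couple of active promoters and enhancers on any saved material. Poor separation calls for checking the antibody and shearing to about 200 to 500 bp, while good separation suggests you need more input. Lots of laminin means Matrigel carryover, so harvest with cold cell recovery solution next time.

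Should you need to repeat it, go for four or five replicates with DIA.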